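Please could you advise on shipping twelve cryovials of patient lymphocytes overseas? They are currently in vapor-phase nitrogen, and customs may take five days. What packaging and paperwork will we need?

Use a liquid nitrogen dry shipper with at least ten days' hold time, preferably fourteen. Charge it for 24 hours, pour off free liquid, confirm the charge by weight and add a temperature logger. Dry ice risks viability and needs replenishing.

Pack the vials with absorbent in cryogenic-rated, leakproof secondary packaging. Mark the shipment "Exempt human specimen" if pathogens are minimally likely; otherwise use UN3373, Biological Substance, Category B, under IATA Packing Instruction 650. Fully absorbed nitrogen is "Not restricted, Special Provision A152" on the air waybill.

You will need a pro forma invoice, coded inventory, material transfer agreement, consent covering export, and any national import or export permits. Have the recipient's broker check these beforehand.

Ship upright on a Monday with a specialist courier, and split irreplaceable samples between two shipments.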